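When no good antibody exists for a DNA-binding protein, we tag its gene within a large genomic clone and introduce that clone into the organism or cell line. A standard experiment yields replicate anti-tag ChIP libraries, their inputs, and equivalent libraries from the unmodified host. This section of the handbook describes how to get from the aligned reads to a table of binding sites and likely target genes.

The usual first move is to subtract input, remove peaks seen in the host, and accept whatever replicates. That can leave a block of suspect calls across the clone's native locus, where transgene reads align. If extra copies multiply coverage by c, subtraction leaves c × (ChIP − input), enlarging background differences that stay small in the host. In a short list, this block can supply a quarter or so of the calls.

1. **Locate the entire clone in your assembly,** because its flanking genes are affected too. Without recorded coordinates, align its end sequences or find the raised plateau in tagged versus host input.
2. **Count the calls inside after applying controls.** Chance predicts N × L/G, for N total peaks, clone length L and mappable genome size G. Count equally long flanking windows too, because true sites cluster.
3. **Withhold every peak in the interval by default.** This step matters most. Scores may be inflated, and replicates agree because they all carry the clone.
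4. **Learn the motif from the other peaks,** so that it provides an independent test.
5. **Reinstate peaks singly, on separate evidence,** such as a strong motif match beside a distinct summit. Scan random windows of the same size within the interval, since a frequent match means little. Leave unsupported peaks unresolved, including any at the tagged gene.
6. **Inspect the result.** No pile-up should follow the clone's boundaries, and withheld peaks should be poorer in motifs than the rest. If density and motif frequency were ordinary all along, a flag may be enough.
7. **Assign genes and test enrichment last,** so that neighbors are not mistaken for targets. Report the interval and all withheld and reinstated peaks.

Evidence for this procedure is limited, the copy-number explanation is untested, and real motif-free sites may be lost. Comparing ChIP/input ratios between genotypes is preferable because it should cancel c, but still run these checks. Factors tagged at their endogenous locus need no such filter.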